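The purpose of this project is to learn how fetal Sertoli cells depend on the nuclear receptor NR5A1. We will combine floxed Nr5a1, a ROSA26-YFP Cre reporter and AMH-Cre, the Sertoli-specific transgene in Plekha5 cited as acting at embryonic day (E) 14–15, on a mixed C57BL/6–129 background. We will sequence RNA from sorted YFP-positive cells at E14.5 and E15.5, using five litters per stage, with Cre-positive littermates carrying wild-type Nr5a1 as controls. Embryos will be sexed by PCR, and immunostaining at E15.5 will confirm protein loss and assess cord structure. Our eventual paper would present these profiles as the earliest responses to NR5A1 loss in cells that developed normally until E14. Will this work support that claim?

The claim depends on when NR5A1 first falls in the mutant cells. A cited onset of E14–15 describes when Cre activity was readily detected with a particular assay, and does not show that earlier activity is absent. Endogenous Amh is switched on in Sertoli cells by about E12.5, so a transgene driven by an AMH promoter could well be active a day or two before its nominal start. Even modest expression matters, because excision is permanent, accumulates with time and is inherited by the daughters of these rapidly dividing cells. Sorting for YFP would then collect the early recombinants along with the rest.

NR5A1 sustains much of the Sertoli program, including Sox9 and Amh expression. Cells that lost it around E13 could by E14.5 show secondary changes in identity, adhesion or survival, and the most affected might already be gone. Staining at E15.5 would look much the same whether the protein disappeared one day or two days earlier, so nothing in the design tests normal development until E14.

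Other concerns are smaller. The reporter and Nr5a1 need not recombine in exactly the same cells, but that would mainly dilute expression differences, and the planned staining would reveal substantial escape. Cre toxicity and effects of the Plekha5 insertion are shared with the Cre-positive controls. The mixed background adds variation, which littermate comparisons across five litters should handle adequately.

As it stands, the work would describe the consequences of NR5A1 loss but would not support calling them the earliest responses in cells that were normal until E14. Earlier deletion is a substantial risk, probably more likely than not, although results on it vary from lab to lab and its extent in this cross is unknown. Before sequencing, stain mutant and control testes at E12.5 and E13.5 for YFP and NR5A1, with a Sertoli marker. If the protein is still intact, the proposed timing is defensible. If it is already falling, move the first collection to that stage and revise the claim accordingly.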